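A vehicle group is supposed to show how an infection runs without the drug. When the vehicle contains DMSO and polyethylene glycol, however, it can reduce bacterial growth and inflammation unaided. Less disease remains to be treated, and the drug's benefit is understated. Any comparator that produces part of the measured outcome can hide an effect in this way.

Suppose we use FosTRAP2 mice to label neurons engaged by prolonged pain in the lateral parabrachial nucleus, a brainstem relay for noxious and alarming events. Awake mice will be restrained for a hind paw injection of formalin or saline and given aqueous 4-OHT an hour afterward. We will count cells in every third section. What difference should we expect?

The baseline animals undergo a procedure that could drive the readout, and whatever it contributes will be discounted from the treatment. Restraint and puncture stand where the solvent stood, and labeled neurons replace the relief of disease. A nucleus that relays alarm may well respond to both injections. We should suspect high saline counts and an underestimate of formalin's effect.

This does happen in the central amygdala, which the nucleus supplies. There, saline alone raises labeling when 4-OHT follows at two hours, but leaves it near baseline at five, while formalin labeling persists. Thus an unavoidable procedure, unlike a replaceable solvent, can be handled by waiting.

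Whether parabrachial activity lasts long enough needs testing. Run formalin and saline at two and five hours, with another group receiving only 4-OHT. Select five hours if saline has fallen toward that group and formalin remains high. If both have faded, test an intermediate delay, again judging by contrast over saline.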